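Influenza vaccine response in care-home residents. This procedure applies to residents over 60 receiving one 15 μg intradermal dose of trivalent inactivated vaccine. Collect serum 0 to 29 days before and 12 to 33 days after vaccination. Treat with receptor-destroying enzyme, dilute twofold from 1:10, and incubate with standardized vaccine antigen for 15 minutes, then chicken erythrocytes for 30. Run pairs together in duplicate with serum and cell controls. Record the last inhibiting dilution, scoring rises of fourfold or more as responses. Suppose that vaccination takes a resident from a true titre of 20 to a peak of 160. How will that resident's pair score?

Let's start with our margin. Going from 20 to 160 is three doublings and we need two, so a second reading of 80 still counts.

Could we miss the peak by enough to matter? Older adults have been primed by earlier influenza exposure, so their antibody is usually well up by day 12, peaks at roughly two to four weeks and declines over months. We would need the titre to be below 80 at collection. An unusually slow responder bled on day 12 might manage that, but across this window we should generally lose one dilution at most.

Now we check what else the reagents do. Receptor-destroying enzyme removes nonspecific inhibitors, but if left active it can also strip sialic acid from the erythrocytes and mimic inhibition. Standard treatment ends with heating at 56 °C, which prevents this while sparing antibody. The chicken cells can also be agglutinated by serum itself, masking inhibition, but our serum controls would reveal that.

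So we expect about 20 before vaccination and 160 afterwards, or perhaps 80 with an off-peak draw. That is a fourfold to eightfold rise, and the resident scores as a responder for that strain.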